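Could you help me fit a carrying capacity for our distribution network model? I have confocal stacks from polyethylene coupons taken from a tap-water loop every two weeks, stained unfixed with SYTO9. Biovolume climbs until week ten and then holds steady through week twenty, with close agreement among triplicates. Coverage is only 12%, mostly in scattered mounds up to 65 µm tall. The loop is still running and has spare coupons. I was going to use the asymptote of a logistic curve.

First establish that the plateau is real, because it will determine your asymptote. Mounds like yours can stain only at the surface, leaving a severalfold increase in cells unseen. Low coverage offers no protection, and your triplicates would share the error.

Reopen the stacks from each date and view XZ and YZ sections through the biggest mounds, since projections conceal dark centres. Where you find shells, label biovolume a lower bound. Report it alongside a version with the outlines filled slice by slice, remembering that filling may include true cavities.

Then sample the spare coupons over several more dates. Image half of each, and recover the other half's biofilm for flow cytometry and intracellular ATP, which is total ATP minus ATP in a 0.1 µm filtrate. Multiply each concentration by the pooled volume and divide by the sampled area.

If the mounds are solid and all measures hold steady, fit your curve. If counts and ATP keep climbing, you cannot yet estimate carrying capacity. Keep sampling until they level off, and estimate it from the counts.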